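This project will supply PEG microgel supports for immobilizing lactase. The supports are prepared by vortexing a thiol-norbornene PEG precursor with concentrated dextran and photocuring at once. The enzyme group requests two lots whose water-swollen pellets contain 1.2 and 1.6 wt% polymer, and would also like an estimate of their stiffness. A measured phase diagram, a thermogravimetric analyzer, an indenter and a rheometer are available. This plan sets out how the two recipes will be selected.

We will calibrate pellet polymer content against P, the PEG concentration of the whole mixture, and read both recipes from that line. Selecting them by PEG-rich tie-line endpoints would assume equilibrium. Vortexing appears to blend the phases partly, and immediate curing captures that state, so different endpoints may deliver indistinguishable supports.

1. Calibration batches will contain 2.2, 3.5 and 5.3 wt% overall PEG. This spacing matters most, because doubling P gives less than double the polymer content.

2. Dextran will be chosen from the diagram to place each batch well within the two-phase region, with the dextran-rich phase in excess. A shared tie-line is acceptable.

3. We will calculate the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, whose densities ρt and ρb are about 1.0 and 1.1 g/mL.

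4. Each tube will be cured after the same minimal delay. Standing for over half an hour can raise polymer content substantially, and an hour may leave almost nothing to collect.

5. Pellets will be washed, swollen and packed identically. Polymer fraction will be the mass lost at about 350–425 °C divided by wet mass. It includes water between particles and thus understates the concentration inside them.

6. We will fit content = a + bP and calculate P = (target − a)/b, interpolating only.

7. Two batches with equal P on different tie-lines will test the design. If their pellets track the endpoints instead of agreeing, our process may be nearer equilibrium.

8. Stiffness, which tends to rise with P and fall with VR, will be regressed on both, using additional batches that vary dextran at fixed P. We will test predictions on omitted formulations and confirm the noisy particle moduli by rheology of annealed scaffolds.

Support for this approach is limited to one polymer pair at 2.2–5.3% PEG and about 22–39% dextran, and the blending is inferred. Other compositions will require recalibration.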